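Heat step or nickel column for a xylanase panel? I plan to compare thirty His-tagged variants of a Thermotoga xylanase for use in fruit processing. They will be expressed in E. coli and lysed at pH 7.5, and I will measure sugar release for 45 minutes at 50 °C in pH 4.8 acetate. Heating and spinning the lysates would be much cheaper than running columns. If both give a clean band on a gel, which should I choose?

Most people would heat one lysate, see a clean band and process the rest. That band only establishes solubility at pH 7.5. A heated preparation of an archaeal reductase can largely precipitate when acidified, although the evidence is thin and the cause unknown. For your xylanase this is only a risk, and a few hours will settle it.

Split one clarified, heated sample. Bring half into your acetate assay buffer at pH 4.8, and dilute the rest equally at pH 7.5. Hold both at 50 °C for 45 minutes, centrifuge, and run both supernatants and both pellets on SDS-PAGE. Test the acidic supernatant on xylan. Follow the xylanase band, since cloudiness could be just host material.

If the enzyme pellets only in acid, try the column on unheated lysate, desalt away the imidazole, and switch if that material stays soluble. If it also pellets, or the neutral control does, adjust pH, salt or enzyme concentration. If the heated enzyme stays soluble and active, spin out any host precipitate and take the cheap route.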